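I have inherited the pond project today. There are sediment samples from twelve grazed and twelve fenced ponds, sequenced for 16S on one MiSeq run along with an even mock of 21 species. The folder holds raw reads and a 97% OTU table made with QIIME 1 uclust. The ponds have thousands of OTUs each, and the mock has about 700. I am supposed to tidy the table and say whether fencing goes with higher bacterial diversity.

I could keep tightening a filter until 700 becomes 21, but what would that prove? Every true mock member is abundant, so the mock would look perfect long after I had stripped real, rare taxa from the sediments.

I'll start gently instead. PhiX and other non-16S reads go before clustering, then singletons and doubletons, then OTUs totalling under 0.005% of the table. I need to see each pond's retained count at settings above and below that, with fencing status masked. Losing a believable OTU that is plentiful in just two ponds would be a reason to ease off.

If the mock still holds several times 21, the repair belongs upstream. Uclust is my first suspect, as its output often includes many undetected chimeras. I'll look for surplus sequences whose segments match different mock references, check for pond organisms that have strayed in, and rerun all libraries through UPARSE, which usually leaves far fewer artefacts.

Only then will I rarefy and compare ponds. I can't know their true richness, so I want a relative difference that survives changing the cutoff.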